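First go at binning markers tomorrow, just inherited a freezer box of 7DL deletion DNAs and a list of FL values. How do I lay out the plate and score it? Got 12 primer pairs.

Give each primer pair one column and each DNA one row. With five deletion lines or fewer, one plate does it: euploid Chinese Spring, a nullisomic 7D stock, the deletions in descending FL order, then water. With more lines, use two plates with controls for every pair. Add ditelosomic 7DS, which lacks 7DL, if you have it.

Try 15 µl reactions with about 50 ng DNA and 0.3 µM of each primer, running 35 cycles at 55 to 60°C annealing unless the primers specify otherwise. Since the DNAs are inherited, check that each amplifies with a marker from another chromosome, ideally multiplexed as an internal control. Otherwise dead DNA looks just like a deletion.

Score each band as present, absent or uncertain. It must appear in Chinese Spring and vanish in the nullisomic. If it persists, the primers probably amplify 7A or 7B too, so try a higher annealing temperature or better gel separation.

FL is the fraction of the arm retained. A marker lies between the highest FL that lacks it and the lowest that keeps it, so absent at 0.30 and present at 0.61 means bin 0.30 to 0.61. Absent from every deletion means the distal bin. Present in all means the proximal bin or 7DS, which the ditelosomic settles. Repeat any pattern that isn't nested before suspecting the labels. If one line still breaks the order for several markers, assign bins from the others, since even a correctly labelled stock can occasionally retain sequence from beyond its listed breakpoint.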